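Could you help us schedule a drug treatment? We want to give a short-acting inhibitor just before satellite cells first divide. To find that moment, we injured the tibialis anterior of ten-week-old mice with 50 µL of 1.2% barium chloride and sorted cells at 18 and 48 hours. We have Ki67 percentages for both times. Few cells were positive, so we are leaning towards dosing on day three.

Hold off on day three, because your injection may have shifted the event you are targeting. A 50 µL dose causes heavy satellite cell death and makes those left divide later. I would rebuild the schedule as follows.

1. Repeat the injury with 10 µL of the same solution, using anaesthesia and analgesia, and include uninjured animals.
2. Keep your two collection times and add others between and shortly after them. The delay is not known in hours, so you cannot simply subtract a correction from your existing data.
3. Express each injured muscle's cell count as a fraction of the uninjured count. Even this gentler dose should leave only about half at 18 hours. Verify that with Pax7 sections, checking several levels for missed tissue.
4. Add EdU pulses and a mitotic marker, since Ki67 alone cannot tell you when a cell divides.
5. Schedule the inhibitor ahead of the first rise in mitoses, and retain 10 µL throughout the drug experiment. It may not be the ideal volume, but changing it could move your window again.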